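Measurements that rely on one vulnerable step tend to fail together. Protein export, for example, is often timed by freeing a tethered fluorescent cargo with biotin. After long starvation, this reporter can lag while other assays show normal transport, possibly because release itself slows. Further cargoes on that tether cannot settle the matter, which requires a measurement that bypasses it.

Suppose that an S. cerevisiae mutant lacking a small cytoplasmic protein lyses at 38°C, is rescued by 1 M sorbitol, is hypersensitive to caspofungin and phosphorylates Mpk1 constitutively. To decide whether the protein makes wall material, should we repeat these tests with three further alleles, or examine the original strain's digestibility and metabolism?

The tests converge on one quantity, so repeating them repeats any ambiguity in it. New alleles resemble new cargoes on the old tether: each is still judged by wall stress. Glycerol retention generates that stress through high turgor, even as the wall is fortified, so the conclusion could be backwards.

Take the second course. Follow A600 as washed log-phase cells digest in water with 150 µg/ml Zymolyase 20T, alongside wild type and no-enzyme controls. Measure intracellular glycerol, and test whether deleting both GPD1 and GPD2 relieves the phenotypes. Fast lysis, normal glycerol and no relief favour a wall defect, whereas slow lysis, high glycerol and relief favour excess pressure.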